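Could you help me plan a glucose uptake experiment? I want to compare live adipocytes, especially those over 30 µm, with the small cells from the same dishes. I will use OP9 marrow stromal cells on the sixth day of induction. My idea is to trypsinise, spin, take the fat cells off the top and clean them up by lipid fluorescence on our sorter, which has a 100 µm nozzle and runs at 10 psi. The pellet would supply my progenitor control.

Take both populations from the pellet. At this stage OP9 gives no floating layer, and even large adipocytes go to the bottom, so your proposed control would contain the cells you want to study. The evidence is qualitative, so spin a small sample and compare nucleated, lipid-rich cells at the surface, in the supernatant and in the pellet with a mixed, unspun aliquot. Judge maturity by diameter plus droplets, as many small cells stain too.

Your sorter would lose roughly half the large cells, and some sorters deliver none above 30 µm in the high-lipid fraction. Deterministic lateral displacement through a suitable micropillar array loses, by rough estimate, under a tenth. A fabricated 42 µm gap with a one-fifteenth row shift cuts at 19 µm, but calibrate it with your cells. Load them filtered and stirred in medium with 16% Optiprep.

You will need a custom chip, and should allow for about fortyfold dilution and a modest viability decline over three hours. Keep the pellet, sort it by size and reconcentrate the outputs with a gentle spin.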